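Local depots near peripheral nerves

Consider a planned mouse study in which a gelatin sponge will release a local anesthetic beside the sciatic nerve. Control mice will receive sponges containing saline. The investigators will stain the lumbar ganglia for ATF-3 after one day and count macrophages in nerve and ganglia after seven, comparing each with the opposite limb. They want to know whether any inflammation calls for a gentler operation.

A control implant can have effects of its own. In rats, buffer-soaked collagen placed beside the spine draws extra macrophages into nearby ganglia and nerves by one week, perhaps to resorb collagen or repair tissue. ATF-3 at 24 hours gives no warning, rising about as much after the operation alone. Whether gelatin in a mouse thigh acts similarly has to be checked before the depot is treated as inert.

The proposed design cannot make that check. Both groups have surgery and a sponge, while the opposite limb has neither. Add about five mice whose nerves are exposed identically and left without a depot, and compare them with about five saline-sponge mice. On day 7, count CD68-positive cells per area in coded, regularly spaced sections of nerve and ganglion, and judge these counts independently of ATF-3.

A clear surplus with the sponge is attributable to gelatin plus saline. Anything less is reported as no effect detected at that day and group size. The investigators should therefore run the implant-free group before revising their operation.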